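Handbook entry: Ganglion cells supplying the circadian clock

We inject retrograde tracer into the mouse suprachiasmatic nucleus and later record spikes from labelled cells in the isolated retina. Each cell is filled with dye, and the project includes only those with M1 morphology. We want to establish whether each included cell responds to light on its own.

1. Use ordinary synaptic blockade. It undercounts when a survey includes weak melanopsin subtypes, but these are all M1 cells, whose large currents drive spikes unaided. An additional cone-matched spectral test is unnecessary.
2. Apply 80 µM DNQX and 130 µM DL-AP4, and verify that fast flash responses disappear, to exclude rod and cone drive.
3. Compare firing with baseline over ten bright 10 s blue steps, including the period after offset, because responses linger.
4. Confirm repeatability on your rig, since detection varies between laboratories.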